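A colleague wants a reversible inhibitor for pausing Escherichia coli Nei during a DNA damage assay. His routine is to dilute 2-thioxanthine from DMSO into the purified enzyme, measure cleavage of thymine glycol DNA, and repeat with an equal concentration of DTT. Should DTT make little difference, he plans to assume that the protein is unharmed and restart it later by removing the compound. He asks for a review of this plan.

The restart is the weak point. Preparations of 2-thioxanthine inhibit purified Nei irreversibly and eject its zinc. In the related enzyme Fpg, a disulfide from the DMSO stock oxidises the finger's cysteines, and equimolar thiols slow zinc loss only modestly at 10 mM compound. Those details are established only for Fpg, but they are the sensible working assumption for Nei, so his DTT comparison cannot show that the protein is unharmed.

He should follow zinc release at 500 nm with 5 µM Nei, 100 µM PAR indicator and 10 mM compound, with and without 10 mM DTT. After calibration with zinc sulfate and correction against solvent and DTT-only controls, fitting A(1 − exp(−kt)) gives rates to compare.

He should also test cleavage at 0.2 mM compound with and without 1 mM TCEP, added ahead of Nei, with matching compound-free controls, and check the stock for disulfide by LC-MS. Zinc loss and TCEP protection are the expected results, and would trace the damage to his stock. For the pause-and-restart protocol, he should choose a different inhibitor.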